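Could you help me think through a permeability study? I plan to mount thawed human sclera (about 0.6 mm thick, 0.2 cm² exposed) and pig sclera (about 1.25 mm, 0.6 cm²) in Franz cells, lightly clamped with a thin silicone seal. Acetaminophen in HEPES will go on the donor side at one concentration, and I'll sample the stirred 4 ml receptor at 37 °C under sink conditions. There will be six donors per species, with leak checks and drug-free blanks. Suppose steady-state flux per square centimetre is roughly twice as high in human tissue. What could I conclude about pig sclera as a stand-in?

Let's start with what sets steady-state flux per unit area: donor concentration times partition coefficient times diffusivity, divided by thickness. Our thickness ratio is 1.25/0.6, or about 2.1. If the two tissues were identical material, we would expect about twice the flux through the human one.

Could the different openings distort that? Some drug spreads sideways into the tissue under the clamp, adding flux in a way that depends on thickness relative to aperture radius. Our radii are about 2.5 and 4.4 mm, giving ratios of 0.24 for human and 0.29 for pig. The edge contribution might be roughly a tenth in each, so it mostly cancels, leaving a few percent against a twofold difference. Light clamping compresses only the rim, and the leak checks cover bypass.

Next we can ask whether the materials or handling do anything unintended. Silicone absorbs lipophilic drugs, but acetaminophen is fairly polar and a thin seal should take up little. HEPES near physiological pH leaves the drug uncharged and is the same for both tissues. Freezing damages cells, but this small molecule crosses sclera through a hydrated collagen matrix that largely survives thawing. None of these is likely to create a twofold species difference.

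So we would conclude that thickness accounts for essentially the whole gap. We can divide each flux by donor concentration and multiply by that specimen's measured thickness, and the two species should come out about equal. Pig sclera would then be a reasonable stand-in for passive acetaminophen diffusion once thickness is corrected for, while uncorrected pig values would underestimate human flux by about half. Large or strongly binding drugs would need their own comparison.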